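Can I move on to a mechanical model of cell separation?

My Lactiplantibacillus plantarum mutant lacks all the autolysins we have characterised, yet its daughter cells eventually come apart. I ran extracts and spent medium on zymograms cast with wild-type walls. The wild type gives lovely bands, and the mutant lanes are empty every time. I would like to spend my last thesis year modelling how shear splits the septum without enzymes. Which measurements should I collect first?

Best answer: First rerun those samples on autoclaved cells of a less cross-linked derivative of your own strain, alongside identically prepared parental cells. Try class A penicillin-binding protein deletions, confirming reduced cross-linking by muropeptide analysis. Normal walls probably survive limited cutting, which could hide an enzyme your model assumes is absent. Another strain's walls may be even less sensitive. Cast both unstripped and acid-stripped cells, because removing wall polymers can abolish or boost activity. Evidence for weakening comes from one enterococcal enzyme, and even another blank would not establish enzyme-free separation.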